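What else leaves a medium when you take one ingredient out? Mouse B cells given short spells without serum produce fewer cells bearing IgE antibody, although the signals telling them to do so remain. The serum was also delivering glucocorticoid hormones that help them respond.

Or think of fibroblasts fed labelled galactose to trace lipid synthesis. Lowering glucose ought to strengthen the labelling, but reportedly weakens it, probably by depriving synthesis of energy and raw materials. In each case, a sensible omission undercuts the process being measured.

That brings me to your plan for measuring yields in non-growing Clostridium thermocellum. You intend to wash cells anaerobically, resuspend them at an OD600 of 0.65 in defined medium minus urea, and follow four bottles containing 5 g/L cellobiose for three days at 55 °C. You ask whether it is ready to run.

You too are counting on an omission to do just one thing, when it may remove support for the activity you want. Urea is your serum or glucose. Without it, fermentation flags after a day and ends with half the cellobiose untouched, possibly because ammonium stimulates the enzymes that produce pyruvate. Your cells would seem less capable than they are.

Please change the medium first. Leave urea in and make sulfur limiting, with no sodium sulfate and a tenth of the cysteine, 0.01 g/L. Let the density roughly double and settle before starting the clock. For yields and rates, deduct half the moles of released glucose from the moles of cellobiose consumed. Send me rates for each interval, because at 55 °C they won't hold steady.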